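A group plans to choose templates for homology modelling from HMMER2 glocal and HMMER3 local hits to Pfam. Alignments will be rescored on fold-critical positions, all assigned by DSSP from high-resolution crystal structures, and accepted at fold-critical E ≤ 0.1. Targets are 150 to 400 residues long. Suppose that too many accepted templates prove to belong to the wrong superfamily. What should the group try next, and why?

Model answer: Faulty secondary structure prediction is the obvious suspect, but these positions come from experimental structures.

More relevant is that one acceptance rule serves two sources with different reporting habits. Errors that have already cleared a demanding screen tend to do well on a related test, whereas a permissive source supplies many that fail it.

The demanding source here is HMMER3, with its prefiltered, high-scoring fragments, and the permissive one is HMMER2 glocal. This is probably part of the reason that roughly 80% of HMMER3's reported wrong hits pass 0.1, against about half of HMMER2's. Tightening HMMER2 alone, on the theory that rescoring forgives its forced loops, would leave the leakier filter untouched. Tightening both to suit HMMER3 would risk discarding good HMMER2 templates.

The group should tighten both by separately measured amounts, expecting HMMER3's cutoff to end up two to three orders of magnitude lower. It should search SCOP sequences against the full library, collect each program's hits to models outside the true superfamily, and find the fold-critical E-value passing the desired fraction. Provisional values for 10% are 3.5e-4 for HMMER2 and 1e-6 for HMMER3, and for 1% they are 1e-6 and 1e-9. Held-out superfamilies should then be used to check both the error rate and how many correct templates survive.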